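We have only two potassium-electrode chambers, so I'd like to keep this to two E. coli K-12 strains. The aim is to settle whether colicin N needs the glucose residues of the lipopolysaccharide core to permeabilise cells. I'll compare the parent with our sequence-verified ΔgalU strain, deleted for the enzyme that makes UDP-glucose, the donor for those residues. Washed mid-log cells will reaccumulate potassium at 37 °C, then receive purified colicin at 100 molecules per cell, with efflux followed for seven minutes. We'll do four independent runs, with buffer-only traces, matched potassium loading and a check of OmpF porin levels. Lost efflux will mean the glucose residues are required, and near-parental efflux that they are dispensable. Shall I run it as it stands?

Matched potassium loading covers a mutant with less to lose, buffer traces cover spontaneous leakage, and the OmpF check covers the obvious alternative cause of resistance. One open colicin channel can drain a cell within minutes or less, so seven minutes at 100 molecules per cell should give a clear parental signal. It also means that a few successful entries could look much like many.

That makes me ask how completely the glucose must disappear. A cell carries roughly two million LPS molecules. If just 1% kept a glucosylated core, there would be 20,000 potential receptors, or 200 for each colicin added. Even 0.1% leaves a twentyfold excess. Binding might slow, but I can't count on that showing in a response that saturates so easily.

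Does deleting galU guarantee less than that? Sequencing establishes that the gene is gone, but the deletion only attacks the donor supply, leaving the glucosyltransferases intact. K-12 also has the related protein GalF, and any weak alternative synthesis of UDP-glucose could feed the core. I don't know that this happens appreciably in our strain, but nothing in the plan excludes it, and a gel could miss such a small fraction. Near-parental efflux could then lead me to call glucose dispensable when the colicin was actually using what remained.

Deleting waaG would close that gap more directly. It encodes the transferase that attaches the first core glucose, on which the others are built, so stray donor would no longer help. It also spares the other uses of UDP-glucose and still needs only two chambers.

Truncation can lower OmpF, but I am already checking that. With either mutant, it also removes the sugars attached beyond glucose and can alter inner-core phosphorylation. Lost efflux with adequate OmpF would therefore show a need for the glucose-dependent core structure, without proving direct binding to glucose. Retained efflux in ΔwaaG would be good evidence of dispensability at this dose.

I won't run it as it stands. I'll replace ΔgalU with a verified nonpolar ΔwaaG strain, preserving expression of the downstream core genes, and compare it with its parent using the same four runs and controls.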